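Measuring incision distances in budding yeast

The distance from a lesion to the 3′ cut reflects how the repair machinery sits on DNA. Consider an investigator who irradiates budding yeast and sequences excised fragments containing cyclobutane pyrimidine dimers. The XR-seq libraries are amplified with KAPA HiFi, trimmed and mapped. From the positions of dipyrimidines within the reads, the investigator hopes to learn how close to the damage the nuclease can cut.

The shortest distances are the least trustworthy. A fragment that escapes 3′ ligation may still amplify if part of it resembles the adapter's beginning and captures the primer. Software then mistakes that part for adapter and clips it. Although the remainder maps perfectly, it understates the distance by about three nucleotides or more.

The reference genome preserves the evidence. Each alignment is extended three bases in its 3′ direction, and the added bases are compared with the first three of the adapter. For every read length, enrichment equals the matching fraction divided by (p1 × p2 × p3), where each p is one base's background frequency.

Enrichment that rises in shorter reads calls for excluding all matching reads, including long ones, along with matching background sites. Distances are then measured from the remaining reads. Mispriming cannot be proved for any single read, so a small share of real cuts is lost.

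Deamination provides a separate check if alignment allowed mismatches. A lone cytosine-to-thymine change marks the dimer, and any pileup within the last three positions of short reads should diminish after exclusion.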